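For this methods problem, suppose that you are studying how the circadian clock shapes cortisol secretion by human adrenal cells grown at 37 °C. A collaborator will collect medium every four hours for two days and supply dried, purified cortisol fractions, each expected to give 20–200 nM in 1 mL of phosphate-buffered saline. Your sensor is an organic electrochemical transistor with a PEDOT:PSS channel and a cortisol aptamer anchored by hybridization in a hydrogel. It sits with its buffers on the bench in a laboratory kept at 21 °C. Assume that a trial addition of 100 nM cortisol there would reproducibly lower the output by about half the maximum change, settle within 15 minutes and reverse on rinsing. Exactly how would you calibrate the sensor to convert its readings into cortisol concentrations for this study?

What must my standards resemble? They must match what actually touches the sensor, which is purified cortisol redissolved in phosphate-buffered saline.

Does growing the cells at 37 °C mean I should calibrate there? Temperature can alter aptamer binding, the anchoring duplex and the transistor itself, so it would matter for measurements in the culture. But my samples arrive dried and will be dissolved and read with buffers at 21 °C. Warm calibration would create a mismatch.

Should I make standards in culture medium? Its proteins and other steroids could affect the response, but I am receiving purified cortisol fractions. Using the same saline for standards and samples matches the pH and ionic strength to which the device is sensitive.

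Could cortisol strip the aptamer from its anchor, so that the response fades with use and distorts the rhythm? The trial response is reproducible and reverses on rinsing, which argues against that and against carryover. Nor is settling time a problem, since each fraction can sit until the reading is steady.

Will the range fit? A half-maximal response at 100 nM implies, for simple binding, about 20/(100 + 20) = 17% of the maximum change at 20 nM and 200/(100 + 200) = 67% at 200 nM. That is a useful span, although too curved for a straight line.

What, then, would I do? I would run an ordinary calibration on the bench at 21 °C, using the same device, voltages and 1 mL volume as for the samples. I would prepare 0, 10, 20, 50, 100, 200, 400 and 1,000 nM cortisol in the reconstitution saline and measure each in triplicate. Each time, I would record a stable blank current, apply the standard, read at 15 minutes and rinse back to baseline.

I would take the response R as the drop in current divided by the blank current and fit R = Rmax × C/(K + C). After reading each reconstituted fraction identically, I would obtain its concentration from C = K × R/(Rmax − R). I expect K near 100 nM and am confident that this calibration suits these samples.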